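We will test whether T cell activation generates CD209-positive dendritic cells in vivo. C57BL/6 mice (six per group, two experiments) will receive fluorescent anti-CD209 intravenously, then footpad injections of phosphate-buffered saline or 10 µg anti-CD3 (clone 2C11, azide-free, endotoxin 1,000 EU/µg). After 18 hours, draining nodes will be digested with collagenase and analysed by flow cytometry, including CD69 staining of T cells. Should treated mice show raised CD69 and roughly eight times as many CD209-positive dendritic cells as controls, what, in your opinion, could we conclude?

The inference requires T cell activation to be the only relevant difference between the groups. One might wonder whether 2C11 acts simply by coating T cells or engaging Fc receptors. Saline does not control for that, although 2C11 is a strong agonist and a matched hamster IgG would address nonspecific antibody effects.

The much larger problem is the endotoxin. At 1,000 EU/µg, each 10 µg injection delivers 10,000 EU, roughly 1 µg of lipopolysaccharide. That is a strongly inflammatory dose in a footpad, and the controls receive none. Lipopolysaccharide acting through TLR4 can itself bring CD209-positive monocyte-derived dendritic cells into lymph nodes within this period, so it could account for much or all of the increase.

Raised CD69 does not resolve this. Endotoxin induces CD69 on bystander T cells through cytokines such as type I interferon, and even true activation by anti-CD3 would not show which stimulus produced the dendritic cells. Repeating the experiment with the same preparation repeats the confounding.

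Use low-endotoxin 2C11, ideally below 0.01 EU/µg, alongside an equally clean isotype control. Persistence of the response in TLR4-deficient mice, and its loss when T cell activation is blocked, would strengthen the case.

As designed, an eightfold rise would show that this antibody preparation increases CD209-positive dendritic cells in the draining node. You could not conclude that T cell activation is the cause.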